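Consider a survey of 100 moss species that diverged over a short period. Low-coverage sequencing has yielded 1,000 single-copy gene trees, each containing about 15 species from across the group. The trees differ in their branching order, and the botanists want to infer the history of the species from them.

Shallow sequencing recovers each gene in each species with some probability p, here 0.15. Assuming independence, the missing fraction is 1 − p, or 85%.

Hybrid weighted ASTRAL discounts doubtful quartets, which pays when p is 0.4–0.8. Near 0.2, unweighted ASTRAL-III can overtake it. This step is empirical, unexplained and lightly tested, so check it by simulation. Below 0.1, ASTRAL-III itself can become unreliable.

Hence, for p around 0.2 or less, compare Asteroid, unweighted ASTER and ASTRAL-III, generally preferring Asteroid. If loci are instead restricted to clades, independence fails, and support-weighted ASTRID is preferable.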